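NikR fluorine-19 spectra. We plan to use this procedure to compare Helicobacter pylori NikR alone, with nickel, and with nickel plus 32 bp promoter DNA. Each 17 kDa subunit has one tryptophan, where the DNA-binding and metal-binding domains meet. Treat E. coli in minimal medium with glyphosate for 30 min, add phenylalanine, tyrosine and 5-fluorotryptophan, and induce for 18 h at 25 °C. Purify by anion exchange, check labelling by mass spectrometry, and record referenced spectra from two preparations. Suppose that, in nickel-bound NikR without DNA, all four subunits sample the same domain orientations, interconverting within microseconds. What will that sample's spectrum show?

Let's start by counting fluorines. We have one labelled position per chain, so up to four per tetramer. Each domain orientation may give that fluorine a different shift, but a difference of 1 ppm is only roughly 500 Hz on a typical instrument. Interconversion within microseconds is far faster than that, so each fluorine reports a population-weighted average. All four sample the same orientations, so we get the same average four times.

Now imagine we got a misleading spectrum even though the masses were right, the reference was steady and both preparations agreed. The step those checks cannot see is nickel loading. If we underloaded both preparations alike, slowly exchanging empty and occupied sites could give two peaks that we might mistake for asymmetry. We would need roughly a tenth of the sites empty to see a clear extra component. NikR binds nickel tightly, so that is unlikely with sufficient metal and incubation time, and we can confirm that the nickel absorbance near 300 nm has plateaued.

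Could the nickel itself erase the signal? Paramagnetic nickel can broaden a nearby fluorine severely, but NikR's square-planar, high-affinity site is diamagnetic. Any five- or six-coordinate nickel could be paramagnetic, although its broadening falls with the sixth power of distance. It would have to sit close to the tryptophan in most chains to remove the peak, and we have little reason to expect that near stoichiometric loading. Slow tumbling of the 68 kDa tetramer is the likelier source of linewidth.

So we expect one fairly broad resonance at the population-averaged shift, possibly displaced from that of nickel-free NikR. The separate orientations will not give separate peaks. That single line tells us that the subunits are equivalent on the NMR timescale, even though an individual tetramer may be asymmetric at any instant.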